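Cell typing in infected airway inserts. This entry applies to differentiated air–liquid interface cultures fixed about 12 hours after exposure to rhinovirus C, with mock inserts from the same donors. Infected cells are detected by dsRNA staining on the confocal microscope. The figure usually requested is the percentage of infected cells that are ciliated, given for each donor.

1. Stain for dsRNA, FOXJ1 and nuclei, adding conjugated anti-acetylated α-tubulin last. Use isotype-specific secondaries for J2 (IgG2a) and 2A5 (IgG1), since both are mouse antibodies.
2. Set the FOXJ1 threshold on matched mocks, where tufts still distinguish mature ciliated cells.
3. Take full-depth stacks at steps of 1 µm or less. Trace each dsRNA signal to its nucleus, which may be displaced apically. List untraceable cells separately.
4. **Call every FOXJ1-positive cell ciliated, with or without a tuft.** Infection can disperse apical tubulin while FOXJ1 persists, so tufts undercount these cells.
5. Log tubulin separately as apical, dispersed or absent, because it reports damage. Include but flag clearly tufted FOXJ1-negative cells. Cells with neither marker are non-ciliated.
6. Divide ciliated infected cells by all scorable infected cells per donor. Repeat with tufts alone to see what they miss.
7. Check this locally, as evidence is limited and labs disagree. Tuftless FOXJ1-positive cells may be immature, but an excess among infected cells over neighbors and mocks favors damage.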